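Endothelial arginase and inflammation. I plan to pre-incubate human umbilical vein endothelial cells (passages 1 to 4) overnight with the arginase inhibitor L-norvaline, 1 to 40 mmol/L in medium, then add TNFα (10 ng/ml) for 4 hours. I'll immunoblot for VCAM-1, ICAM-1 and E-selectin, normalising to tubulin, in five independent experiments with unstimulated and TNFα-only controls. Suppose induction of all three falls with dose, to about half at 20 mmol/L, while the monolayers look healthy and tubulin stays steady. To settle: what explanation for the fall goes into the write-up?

The tempting explanation is that arginase inhibition spares arginine for nitric oxide synthesis, damping NF-κB. Norvaline is a weak inhibitor, so millimolar dosing is reasonable, but arginase may have little substrate limitation to relieve. Medium supplies roughly 0.3 to 1 mmol/L arginine, against an eNOS Km of a few micromolar. Local arginine pools could matter, but that needs demonstrating.

Meanwhile, 20 mmol/L norvaline is roughly a 25- to 50-fold excess over medium leucine. The two share neutral amino acid transporters with affinities around tens of micromolar, so substantial competition is expected. Overnight exposure is ample to disturb amino acid pools, mTORC1/S6K1 signalling and translation. These effects occupy the same dose range as arginase inhibition and could readily halve induction. Steady tubulin offers little reassurance, because it turns over in a day or more, whereas the adhesion molecules must largely be made within four hours.

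Osmotic stress is a smaller concern. An extra 20 mOsm is about 7%, unlikely to explain a halving.

The write-up should say that L-norvaline reduces TNFα-induced adhesion molecule expression, without attributing this to arginase. An arginase-independent effect on amino acid signalling or protein synthesis is the likelier explanation, although these blots cannot establish it. The deciding test is whether BEC or arginase II knockdown, with reduced activity confirmed, reproduces the fall, and whether norvaline still works after knockdown. Equimolar valine, phospho-S6K1 and puromycin incorporation would help identify the alternative route.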